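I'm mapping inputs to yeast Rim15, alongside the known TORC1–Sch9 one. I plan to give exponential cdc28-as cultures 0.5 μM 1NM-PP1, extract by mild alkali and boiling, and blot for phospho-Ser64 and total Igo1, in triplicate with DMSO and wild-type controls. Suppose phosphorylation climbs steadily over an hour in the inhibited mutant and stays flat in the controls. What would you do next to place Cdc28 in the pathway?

Your controls tie the rise to Cdc28 inhibition, and rapid denaturing extraction should preserve the phosphate. The open question is the route.

Cdc28 inhibition could lower TORC1 activity and release Rim15 through Sch9. That would need an appreciable, early fall in Sch9 activity. The flat wild-type control argues against a direct drug effect, and Cdc28-inhibited cells keep growing in fresh medium, so I think a large fall within an hour is unlikely. It is also easy to check.

Ser64 phosphorylation could instead reflect slower dephosphorylation or cells accumulating at one cycle stage. An hour is long enough for substantial redistribution, so that deserves a synchronized comparison.

I'd next blot the same time course for Sch9 phospho-Thr737 and total Sch9, with rapamycin as a positive control, and repeat it in cdc28-as rim15Δ cells. I expect the Igo1 signal to require Rim15 and to rise while Sch9 stays phosphorylated, placing Cdc28 as a negative input parallel to TORC1–Sch9. Persistence with phosphomimetic Sch9-2D3E would strengthen that. Then add inhibitor to cells already arrested, for example in nocodazole, to exclude redistribution. Finally, test whether purified cyclin–Cdc28 phosphorylates and inhibits Rim15, and mutate the mapped sites, before drawing the connection as direct.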